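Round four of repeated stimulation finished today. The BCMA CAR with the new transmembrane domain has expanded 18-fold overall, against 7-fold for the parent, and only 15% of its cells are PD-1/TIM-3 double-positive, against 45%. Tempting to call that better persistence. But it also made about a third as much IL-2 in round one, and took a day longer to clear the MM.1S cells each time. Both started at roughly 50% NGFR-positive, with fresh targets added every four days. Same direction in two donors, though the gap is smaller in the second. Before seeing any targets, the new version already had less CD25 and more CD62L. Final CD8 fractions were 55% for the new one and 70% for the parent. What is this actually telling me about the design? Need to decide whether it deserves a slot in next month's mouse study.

I'd give it a slot. My best reading is that the new domain turns signaling down: less CD25 and more CD62L at baseline suggest less tonic activity, while lower IL-2 and slower clearance suggest a weaker antigen response too. That could preserve the cells, but I haven't shown persistence in vivo, and four-day rounds forgive slow killing.

The simplest explanation is less surface CAR, which matched NGFR doesn't exclude. Altered dimerization or, if the parent uses the CD28 domain, lost pairing with endogenous CD28 comes next. The higher CD4 fraction could also contribute, so I'll reanalyze expansion and PD-1/TIM-3 within each subset.

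Before the study, I'll stain with labeled BCMA at matched NGFR brightness and rechallenge equal numbers of round-four CAR cells at 1:1, 1:4 and 1:10, measuring killing and cytokines. A BCMA-low target and a third donor will show whether sensitivity has suffered and the advantage repeats.

In mice, I'll compare it with the parent and untransduced cells at a limiting CAR dose, following tumor burden and blood and marrow T cell counts, then rechallenge those that clear. If it loses control at low ratios or misses BCMA-low targets beforehand, the parent stays the lead and this version goes back for tuning.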